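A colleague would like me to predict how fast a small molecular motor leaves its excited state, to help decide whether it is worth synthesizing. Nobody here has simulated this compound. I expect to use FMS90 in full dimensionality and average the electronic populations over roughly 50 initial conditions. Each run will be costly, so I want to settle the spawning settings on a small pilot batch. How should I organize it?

First I'll hold omax at 0.6 and lower csthresh until the pilot populations no longer change, keeping poptospawn at or under 0.01. A badly chosen coupling threshold can distort the answer more than omax can.

I can't converge omax by turning it up. Newly spawned children must overlap their parents by more than that number, yet overlap the existing basis by less than it after back-propagation. Values of 0.9 and 0.1 each discard useful children and slow transfer in the two-dimensional butatriene cation model. Nobody has established the same for a full-size motor, but it is easy to stay near 0.4–0.6.

Since the compound is new, I'll also repeat the identical pilot conditions at 0.4. I'll compare populations and tally accepted and rejected spawns, because conserved energy and norm would hide any losses. Agreement means production goes ahead at 0.6. A difference means adding initial conditions to confirm it, then trying a lower omax if the parent test is rejecting the spawns, or a higher one if the redundancy test is.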